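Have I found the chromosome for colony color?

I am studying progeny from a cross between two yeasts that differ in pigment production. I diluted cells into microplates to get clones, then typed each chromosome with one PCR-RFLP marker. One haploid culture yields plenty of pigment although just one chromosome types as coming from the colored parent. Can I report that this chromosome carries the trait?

Accepted answer: Not yet. Your well may have received several cells, and a faint digest band can hide a considerable population that makes all the pigment. A single marker also misses mutations and crossovers elsewhere on the chromosome.

Send the culture you measured and both parents for genome sequencing. Look at allele counts rather than just the consensus, watching for stretches with both parental versions and for new variants. Streak for single colonies, then genotype several and remeasure their pigment. Claim the chromosome when color reliably accompanies it in those colonies and in unrelated, verified progeny.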